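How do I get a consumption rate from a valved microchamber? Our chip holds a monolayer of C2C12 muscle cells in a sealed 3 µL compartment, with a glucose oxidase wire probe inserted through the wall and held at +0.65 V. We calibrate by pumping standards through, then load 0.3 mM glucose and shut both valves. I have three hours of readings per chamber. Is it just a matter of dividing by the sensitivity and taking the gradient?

Shutting those valves traps the probe's hydrogen peroxide in three microliters. Peroxide is what generates your current, so the reading can stay high, or even climb, as glucose disappears. Your gradient would then underestimate consumption.

The severity depends on the device. Install a second wire carrying hydrogel without enzyme, and run cell-free chambers for the same three hours, calibrating on either side. Simple division is defensible if that wire shows little signal and the cell-free chambers read true.

If the wire picks up a sizable share of the signal, extract rates from the curve's shape. First fill a chamber with peroxide alone, close it, and measure the decay constant kP. Then fit your background-subtracted traces to a·exp(−kP·t) + c·exp(−kt), recording longer if the slow component is unclear. Should any water evaporate, multiply current by V/V0 beforehand.

The constant k covers cells plus probe. Subtract the probe's share, roughly sensitivity/(Faraday's constant × volume) for a thin coating, and multiply the remainder by the starting amount of glucose to get initial consumption. This lightly tested model presumes good mixing and first-order uptake, so verify it by assaying recovered medium.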